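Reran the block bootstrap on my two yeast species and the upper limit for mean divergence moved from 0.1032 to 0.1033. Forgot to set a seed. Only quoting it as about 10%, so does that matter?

No, a shift of 0.0001 is ordinary bootstrap sampling noise, and "about 10%" stands either way. Keep either run, and set a seed in the script so that future runs repeat exactly.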